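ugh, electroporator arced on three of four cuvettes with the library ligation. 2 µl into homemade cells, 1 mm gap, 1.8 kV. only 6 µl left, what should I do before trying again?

Most likely it's salt from the ligation buffer, so desalt the remaining DNA before using any more.

1. Pulse an aliquot of cells alone in a fresh, cold cuvette. Your settings are standard, and the time constant should be about 4.5 to 5 ms. If that arcs, the cells are the problem. Wash them two or three more times in ice-cold 10% glycerol, or use commercial electrocompetent cells.
2. Heat inactivate the ligase at 65 °C for 10 minutes, unless it's a quick ligation mix containing PEG, which shouldn't be heated.
3. Bring the ligation to 20 µl, clean it on a low-elution column, and elute in 6 to 10 µl of water. Alternatively, for a PEG-free ligation, float it on a 0.025 µm membrane over water for 20 to 30 minutes.
4. Test the cells with 10 pg of pUC19. For a library, you want around 10^9 colonies per µg or better.
5. Try 1 µl of cleaned DNA in 25 µl of cells. Tap out bubbles, dry the cuvette, and add 1 ml of warm SOC immediately after pulsing. If it fires cleanly, do the rest.

If you recovered the one good shot, plate dilutions and keep it for pooling. Aim for at least 100 colonies per variant overall, and set up another ligation if you fall short.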